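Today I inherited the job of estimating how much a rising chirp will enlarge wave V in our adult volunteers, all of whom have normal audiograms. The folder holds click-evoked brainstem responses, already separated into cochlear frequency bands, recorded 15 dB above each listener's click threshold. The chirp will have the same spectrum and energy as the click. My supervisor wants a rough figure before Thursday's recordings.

Can I simply shift and add? That fails at high levels, where intense low frequencies also excite the base. A chirp probably staggers that drive against the on-frequency drive, shrinking basal responses, especially with pink spectra. But our stimuli sit only 15 dB above threshold, so there is no intense low-frequency drive to spread. I will proceed as usual, shifting each click band by the chirp's timing at that frequency, summing the bands, and measuring wave V. My estimate is 100 × (shifted sum − original sum)/original sum, which Thursday's recordings can check.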